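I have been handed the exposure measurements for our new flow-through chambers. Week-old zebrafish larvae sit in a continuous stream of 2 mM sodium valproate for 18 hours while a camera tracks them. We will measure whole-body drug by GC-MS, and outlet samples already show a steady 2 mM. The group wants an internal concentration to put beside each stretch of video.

I must collect larvae throughout the run, because I cannot reconstruct the night from its endpoint. Perfusion holds the water steady, but animals with working livers and kidneys can still change how they absorb and remove a drug. A rising curve anchored to the morning value could put my exposures in the wrong order.

My working guess is 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, topping out at a few percent of the stream. Support for that shape is thin and inconsistent, so I will pilot it at our dose, adding 30 minutes, 3 hours and 8 hours.

That means spare chambers supplying at least six larvae per pool, on three days. I will standardize a 15-second wash in 1% bovine serum albumin and run a dip-and-wash control. My matrix standards must correspond to 2–200 µM in tissue.

Should levels sink, I will check outlet drug, pH, metabolites and larval condition. Sluggish swimming by morning could reflect toxicity, so I cannot read it as accumulation.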